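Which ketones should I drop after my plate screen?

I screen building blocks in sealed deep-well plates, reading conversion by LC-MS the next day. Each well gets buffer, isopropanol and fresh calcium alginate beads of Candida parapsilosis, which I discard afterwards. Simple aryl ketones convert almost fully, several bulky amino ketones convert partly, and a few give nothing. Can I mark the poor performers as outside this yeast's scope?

Conversion by entrapped cells depends partly on the ion that sets the gel, so your plate describes this yeast's scope in calcium beads only. Fresh zinc beads can carry slow ketones considerably further, even those with amine groups, and may give a little product where calcium gives none. Your simple ketones would hide the difference because they plateau early in either gel.

Rescreen before dropping anything. Drip half of one slurry into chilled 2% w/v zinc chloride and half into calcium chloride at the same strength, making 1.5–2 mm beads. Leave them for 12 hours and rinse three times in 50 mM Tris, pH 7.5. Load paired wells with 0.3 g beads per mL of 25 mM Tris, pH 7.0, containing 10 mM ketone and 4% v/v isopropanol. Shake at 30 °C, read at 2, 4, 8 and 24 hours, and check the enantiomeric excess of hits.

Zinc beads wear out sooner when recycled, but yours are disposable. Use replicate wells, since the advantage is known for few substrates.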